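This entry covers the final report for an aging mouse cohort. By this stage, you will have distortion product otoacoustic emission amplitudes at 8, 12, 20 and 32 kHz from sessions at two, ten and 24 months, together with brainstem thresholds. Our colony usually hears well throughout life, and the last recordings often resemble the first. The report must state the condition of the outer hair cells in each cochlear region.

Base every statement about survival on counted cells. Emissions can remain close to young values in regions where something like half to three quarters of the outer hair cells have disappeared. Brainstem thresholds may also give little warning.

1. Retrieve or reserve cochleae for each of the three ages, preferably from tested ears. This ties structure to function and helps date the loss, which can be visible apically by ten months.
2. Stain whole mounts with phalloidin and anti-myosin VI. The first outlines bundles and scars, and the second identifies hair cells.
3. Sample the whole length, include every region in the report, and log distances from the apex. Take the most care here. Mice that hear well can lose apical cells while the base stays nearly complete, so low and middle frequencies can conceal the worst damage.
4. Score inner and outer hair cells separately over 100 micrometers, because one type can persist while the other dies. Add fields in patchy areas, where one field may be unrepresentative.
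5. Express survival as 100 × old density / mean young density. Match both place and strain, because initial densities vary.
6. Tabulate survival against amplitude change at each frequency. If they disagree, verify the mapping and inspect neighboring fields, but never reject a count because the emission was good. Surviving or more basal cells may be sustaining it. Use scanning electron microscopy to examine bundles, and softer stimuli in remaining animals to look for hidden deficits.

If no tissue is available, report that amplitudes held at the levels used, that survival was not assessed, and that extensive loss cannot be excluded. Do not write "preserved regional outer hair cell function," which readers will take to mean a healthy population.

The fractions above have a narrow basis and may not apply to our colony or to acute injury. Never substitute them for counts, and never treat a fall in amplitude as proof of cell death.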